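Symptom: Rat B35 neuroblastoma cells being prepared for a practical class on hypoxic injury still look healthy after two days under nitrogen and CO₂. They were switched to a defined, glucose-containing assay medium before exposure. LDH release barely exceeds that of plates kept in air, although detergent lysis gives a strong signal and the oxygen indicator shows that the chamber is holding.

Likely cause: Check whether the assay medium lacks serum. Omitting it reduces background LDH but can also remove most of the damage. Resting cells make less protein, which probably lets glycolysis cover their ATP needs.

Remedy:

1. Start with dividing cultures that have not been starved.
2. Gas complete medium containing 10% fetal calf serum with 95% N₂/5% CO₂ for about 15 hours, and apply it just before sealing the chamber. Do not assume that a lower percentage will work.
3. Report 100 × (sample − blank)/(maximum − blank). The blank is identical medium without cells, and the maximum comes from Triton-lysed wells of the same condition.
4. Add 5 µg/mL cycloheximide to some wells. Treatments that restrain translation should reduce release even with serum present.

Confirmation: The effect is documented in just one human line and may not transfer to rat cells. Results across laboratories are mixed, and lowering serum aggravates hypoxic killing in some non-neuronal tumour lines. Before the class, try both media in both atmospheres for one, two and three days. If injury remains slow, check for high glucose or crowded, quiescent cultures.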